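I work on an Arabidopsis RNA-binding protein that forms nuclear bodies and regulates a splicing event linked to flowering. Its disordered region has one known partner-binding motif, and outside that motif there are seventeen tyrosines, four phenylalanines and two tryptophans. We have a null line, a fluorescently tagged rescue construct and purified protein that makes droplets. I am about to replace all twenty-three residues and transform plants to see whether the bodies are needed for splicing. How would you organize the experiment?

Begin with the seventeen tyrosines alone, changing them to serine. Aromatics outside a known motif can have other jobs, so removing all twenty-three favors the conclusion that bodies are required. Human TDP43 illustrates the danger: even with its conserved helix intact, it needs two flanking tryptophans for efficient exon skipping, though not for droplets. Replacing just its phenylalanines stops condensation and largely spares splicing.

That residue assignment may not transfer to your protein. Tyrosine comes first because it is your most abundant type, and you should widen the substitution only if condensation persists.

Also make separate phenylalanine and tryptophan variants. If either forms bodies but splices poorly, those residues probably have another role and should be kept.

Score bodies at matched nuclear concentrations, and confirm using purified full-length protein with and without RNA. Then measure the native splicing event in stable plants with near-normal expression, including wild type and deletions of the disordered and RNA-binding domains.

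Rescue by any noncondensing variant argues against a requirement for bodies. Failure to rescue leaves the question unresolved.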